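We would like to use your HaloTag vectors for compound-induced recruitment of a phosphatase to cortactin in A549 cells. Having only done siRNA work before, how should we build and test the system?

Start with transient expression of Halo-cortactin and an FKBP12(F36V)-tagged phosphatase, joined by a compound carrying both ligands. This tests the idea without needing a ligand for the native phosphatase.

- Choose the site first. PP1 or PP2A suits serines 405 and 418, whereas tyrosine 421 needs a tyrosine phosphatase such as PTP1B.
- Clone cortactin with HaloTag at either end, using a flexible linker, and sequence both plasmids.
- Transfect at 70 to 80% confluence with about 1 µg of endotoxin-free DNA per well of a 12-well plate. Use a DNA reagent such as Lipofectamine 3000.
- After 24 to 48 hours, check size by blot and cortical localisation with fluorescent Halo ligand. Use separate wells, because labelling blocks compound binding.
- Establish a clear phospho-signal, stimulating with EGF if needed, then try 0.01 to 10 µM compound for two hours. Blot for phospho and total cortactin. The fusion runs about 33 kDa above the endogenous protein. Score the ratio of phospho to total fusion and check the total against a loading control, because these compounds can deplete some Halo fusions without dephosphorylating them.
- Include DMSO, excess free Halo ligand and a catalytically dead phosphatase, and confirm recruitment by co-immunoprecipitation.

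If you see recruitment without dephosphorylation, change the tag position or compound linker length. If that fails or the fusion just fades with dose, try replacing HaloTag with bromoTAG and using the non-covalent bridge BDPIC before abandoning the phosphatase. If expression is patchy, make lentiviral pools. Your siRNA experience will help for migration assays, where targeting the 3′ UTR removes endogenous cortactin while sparing the fusion.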